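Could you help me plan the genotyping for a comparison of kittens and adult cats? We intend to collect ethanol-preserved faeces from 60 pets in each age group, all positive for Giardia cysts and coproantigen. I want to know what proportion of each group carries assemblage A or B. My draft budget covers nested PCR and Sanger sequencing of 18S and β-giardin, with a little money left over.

Spend the remainder on glutamate dehydrogenase (GDH) for all 120 cats. A sample can give clean F at both your loci and B at GDH, so stopping at agreement would undercount the carriers you want to compare.

1. Begin with 18S, using a fragment that includes the 5′ positions distinguishing F. About nine in ten samples like yours should amplify, but this locus can miss around half of the B found by the full panel.

2. Run β-giardin and GDH on everything, with equal effort in both age groups. Depending on the protocol, β-giardin can miss about three-quarters of A and B, often through outright failure. GDH will fail in most cats, yet it recovers B that the others overlook.

3. Choose a scoring rule beforehand. A reasonable option is to credit each cat with every assemblage seen at any locus. Repeat disagreements beside blanks to check for contamination.

4. Test each assay in replicate on pure B DNA and on B mixed with F at several ratios and dilutions in faecal extract, again with blanks.

5. Let that test determine how you treat negatives. If B comes through reliably, use "no B detected", down to the ratio tested. If it disappears consistently from mixtures, that points to the likelier source of disagreement, an assay preferring one assemblage, and another assay is worth trying. If it comes and goes at random, sparse template may be responsible, and you should try more replicates. After either kind of loss, leave those cats' zoonotic status undetermined until recovery is dependable.

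6. Tabulate which loci gave sequence for every cat. A failed reaction carries no information about B, and a successful GDH read does not rule it out.

Present the kitten and adult frequencies as minimums, with each group's sequencing success beside them.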